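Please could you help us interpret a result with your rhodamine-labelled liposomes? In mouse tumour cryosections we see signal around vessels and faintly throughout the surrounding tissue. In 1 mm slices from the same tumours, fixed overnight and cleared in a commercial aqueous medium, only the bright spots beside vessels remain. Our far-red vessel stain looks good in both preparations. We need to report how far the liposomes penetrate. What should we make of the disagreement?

Most likely, processing the thick slices removed the diffuse label, so I wouldn't report penetration from them. Formaldehyde fixes most lipids poorly, and many aqueous clearing media contain detergents. Bright deposits, perhaps in perivascular macrophages, would remain visible, and a good vessel stain says little about lipid retention.

Alternatively, the faint signal may be quenched. Ask the supplier whether the medium contains iohexol (Histodenz) or a related iodinated contrast agent, since these dim rhodamine and may spare a far-red dye. The signal may also be undetectable at depth, or the cryosection haze may be autofluorescence or dye that spread on thawing.

First, image an uninjected tumour cryosection at identical settings to see whether the haze exceeds background. Then image a labelled section fresh, after overnight fixation, in clearing medium, and back in PBS. Permanent loss suggests extraction, whereas recovery indicates quenching. For quenching, test a detergent-free medium with less or no iodinated agent. If the signal survives throughout, suspect the thick-slice imaging, provided exposure times to the medium were comparable.

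For the report, use snap-frozen sections imaged promptly without detergent or solvent. Plot background-subtracted intensity against distance to the nearest vessel, giving the median and 90th percentile distance per tumour. Vessels outside the section make these distances overestimates. Describe the result as rhodamine distribution, since the label can leave the liposomes. Showing intact particles would need further evidence, such as a colocalised cargo label.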